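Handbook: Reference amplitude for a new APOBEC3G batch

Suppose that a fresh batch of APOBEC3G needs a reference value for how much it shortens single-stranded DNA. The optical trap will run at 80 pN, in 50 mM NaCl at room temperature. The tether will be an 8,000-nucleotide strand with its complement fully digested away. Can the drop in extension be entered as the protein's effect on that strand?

Yes, it can. APOBEC3G amplitudes are inflated, by about tenfold under these conditions, when the tether is a force-melted duplex that still carries its second strand. This tether has no second strand, so the ordinary subtraction gives the value you want.

1. Clamp the bare tether at 80 pN and average its extension. The change will be small, so it needs a steady baseline.
2. Introduce 50 nM APOBEC3G in the same buffer. This nearly saturates the strand without changing the salt.
3. Wait for the extension to level off, and average it again with the flow stopped. Drag on the bead would otherwise bias the reading.
4. Subtract the final extension from the baseline and divide by 8,000. A value per nucleotide can be compared across constructs.
5. Repeat on fresh tethers, because drift can distort an individual trace.

Enter the mean in the batch record as shortening of single-stranded DNA at 80 pN.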